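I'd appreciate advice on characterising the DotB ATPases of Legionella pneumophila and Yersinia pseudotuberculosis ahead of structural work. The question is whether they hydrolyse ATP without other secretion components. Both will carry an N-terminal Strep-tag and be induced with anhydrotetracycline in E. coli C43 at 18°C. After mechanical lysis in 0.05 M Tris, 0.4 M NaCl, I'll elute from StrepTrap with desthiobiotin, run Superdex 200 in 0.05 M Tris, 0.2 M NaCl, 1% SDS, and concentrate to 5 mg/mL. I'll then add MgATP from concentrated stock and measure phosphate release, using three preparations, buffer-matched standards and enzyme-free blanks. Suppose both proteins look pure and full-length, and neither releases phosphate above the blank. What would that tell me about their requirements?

I first ask what state the protein is in when it meets ATP. Gel filtration followed by an activity assay is a routine built for folded, soluble proteins in mild buffer, and it assumes that they stay folded. DotB is a ring-forming hexameric ATPase whose catalysis depends on both its fold and contacts between subunits. The tag, cool induction and desthiobiotin elution are gentle, but the Superdex buffer contains 1% SDS.

That is about 35 mM, far above the critical micelle concentration in this salt. A few unusually stable proteins tolerate it, but I would expect DotB to dissociate and unfold. Concentrating won't remove the detergent and may enrich it, since micelles are largely retained by the membrane. Adding concentrated MgATP barely dilutes it. Denatured protein would still look pure and full-length on a gel, and all three preparations would fail alike.

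SDS can also disturb phosphate colour reactions, but the buffer-matched standards should largely reveal that. They can't tell me whether the enzyme is folded.

So I would learn essentially nothing about their requirements: the likeliest explanation is SDS denaturation, and the result is no evidence that they need other secretion components. I would purify fresh protein without SDS, perhaps with 5% glycerol, confirm hexamers by SEC-MALS or mass photometry, and repeat the assay with a known ATPase as a positive control and a Walker A mutant to expose contaminating activity. I would expect modest intrinsic hydrolysis then, and would use only that native material for structural work.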